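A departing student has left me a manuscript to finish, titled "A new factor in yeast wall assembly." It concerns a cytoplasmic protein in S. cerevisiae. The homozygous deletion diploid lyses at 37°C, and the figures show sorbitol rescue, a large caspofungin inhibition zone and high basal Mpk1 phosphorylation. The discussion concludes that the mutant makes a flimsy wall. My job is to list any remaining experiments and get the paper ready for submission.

Nothing in these figures shows flimsiness. A cell overpressurized by glycerol would also activate Mpk1, depend on glucan synthesis and benefit from sorbitol. Its wall could even be reinforced, making our conclusion backwards. For now I can claim only constitutive wall stress.

The most important missing strain is our diploid with every copy of GPD1 and GPD2 deleted, since leaving either gene could hide suppression. If all three phenotypes ease, glycerol is implicated.

While building it, I will determine density-normalized glycerol in unstressed mutant, wild-type and fps1Δ cells. I also need lysis curves from washed log-phase cells in water, starting near A600 0.7, with 150 µg/ml Zymolyase 20T or no enzyme. These measure digestibility, so they must agree with the other evidence.

The title survives if digestion is fast, glycerol is normal and suppression fails. Slow digestion with excess glycerol and suppression means a rewrite. I would then add fps1Δ and compare growth near 34.5°C. Overproduction should worsen the fps1Δ defect, whereas impaired channel function should add nothing, which I would confirm by measuring labeled glycerol release after hypo-osmotic shock.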